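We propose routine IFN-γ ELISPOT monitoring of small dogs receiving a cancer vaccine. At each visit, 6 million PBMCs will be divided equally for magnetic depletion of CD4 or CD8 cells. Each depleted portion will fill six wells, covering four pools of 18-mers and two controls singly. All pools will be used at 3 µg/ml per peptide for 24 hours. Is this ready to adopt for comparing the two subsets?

Two untested assumptions are built in: that captured cells are useless, and that different cells want the same amount of stimulus. Where the first is false, scarce material is thrown away. Where the second is false, the assay favours one population. Here, the cells discarded with the beads might have paid for duplicate wells, and the shared dose might make the vaccine look biased towards CD8.

My grounds come from human cells, so for dogs these are suspicions. Human CD8 cells left on Dynabeads give about as many spots to high-dose 18-mers as CD4-depleted PBMCs, without added presenting cells, probably through mutual presentation. Human CD4 cells seem to lose about two thirds of their spots when captured, and about as many at a dose near yours. Those estimates are weakly supported, and the dose effect is unexplained.

Before adopting the plan, try a single anti-CD8 separation in a few responding dogs large enough to spare the blood. Compare the bound cells with CD4-depleted PBMCs from equal starting numbers. Leave the CD4 cells unbound, and titrate both fractions with matched DMSO over a range that includes 0.33 and 3.3 µg/ml. If dogs resemble people, the two CD8 preparations should agree at the high dose, and CD4 counts should be better at the low one. In that case, separate each monitoring sample once, resuspend each fraction in 1.2 ml, and plate twelve wells apiece, at 3.3 µg/ml for CD8 and 0.33 for CD4.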